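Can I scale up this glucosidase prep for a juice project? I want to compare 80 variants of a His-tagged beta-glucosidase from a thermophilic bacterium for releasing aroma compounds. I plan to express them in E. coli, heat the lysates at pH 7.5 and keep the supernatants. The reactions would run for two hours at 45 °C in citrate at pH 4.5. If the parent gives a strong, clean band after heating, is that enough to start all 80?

The drop from pH 7.5 to 4.5 is what catches my eye, because your gel only shows solubility before it. Heat-enriched preparations can largely precipitate in acid. That is known from a passing observation on an archaeal reductase, with no established cause, so for your glucosidase it is a risk worth an afternoon's check.

Split some clarified parent preparation. Bring half into your final citrate mixture at pH 4.5, and dilute the other half equally at pH 7.5. Hold both at 45 °C for two hours, centrifuge, and run matching shares of supernatant and pellet on SDS-PAGE. Test the acidic supernatant on a known substrate too.

Follow the enzyme band, since a pellet could be just host material. If the enzyme pellets only in acid, try unheated metal-affinity purification, and switch if that preparation stays soluble. If it also pellets, or your neutral control does, change the pH, salt or enzyme concentration. If the glucosidase stays soluble and active, spin out any host precipitate and keep heating for all 80.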